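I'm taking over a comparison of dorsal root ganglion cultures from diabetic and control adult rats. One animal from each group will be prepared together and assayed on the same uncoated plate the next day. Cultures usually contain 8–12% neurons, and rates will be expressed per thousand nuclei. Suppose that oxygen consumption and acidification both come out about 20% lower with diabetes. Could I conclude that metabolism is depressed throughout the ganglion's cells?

Day-to-day variation would be most people's first thought, but pairing the animals on one plate covers it.

I'm more interested in the denominator, which treats every cell as an equal contributor. If a small subgroup generates most of a signal, the average says little about everyone else, and it moves whenever that subgroup becomes slightly more or less common.

My subgroup is the neurons. Probably because they're so big, they seem to dominate both rates in overnight cultures, even the acidification that I'd have credited to glia. So I couldn't claim anything about all cell types. I might not even have a metabolic change, since slipping from 10% to 8% neurons would by itself lower both normalised rates by about 20%.

Purifying shouldn't be necessary, but support for neuronal dominance is narrow, and diabetes might activate glia. I'll therefore make depleted sister wells from both animals, washing repeatedly with medium soon after plating so that neurons lift off and the stickier cells stay. They'll run with the mixed wells, and I'll stain everything with NeuN and DAPI. For each readout, I'll take the background-corrected rate per non-neuronal cell in well-populated washed wells and multiply by the number of such cells in mixed wells. If that contribution is too small to explain the gap, and neuronal proportions match between groups, I can keep the mixed preparation and interpret the decrease as mainly neuronal.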